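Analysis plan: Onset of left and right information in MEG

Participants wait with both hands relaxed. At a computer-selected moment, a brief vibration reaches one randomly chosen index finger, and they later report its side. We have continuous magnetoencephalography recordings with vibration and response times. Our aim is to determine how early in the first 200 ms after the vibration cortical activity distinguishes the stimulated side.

Decoding onsets can mislead when epochs are selected by a self-timed action and read backward, because lingering states then resemble forecasts. Here the computer sets both time and side, and we analyze the activity that follows, so that selection is absent.

We will therefore align epochs to the vibration, filter causally, and decode side at each time point with cross-validation. Label permutations, corrected across time points, will provide the significance threshold. We will report the first significant time as the latency at which side becomes detectable.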